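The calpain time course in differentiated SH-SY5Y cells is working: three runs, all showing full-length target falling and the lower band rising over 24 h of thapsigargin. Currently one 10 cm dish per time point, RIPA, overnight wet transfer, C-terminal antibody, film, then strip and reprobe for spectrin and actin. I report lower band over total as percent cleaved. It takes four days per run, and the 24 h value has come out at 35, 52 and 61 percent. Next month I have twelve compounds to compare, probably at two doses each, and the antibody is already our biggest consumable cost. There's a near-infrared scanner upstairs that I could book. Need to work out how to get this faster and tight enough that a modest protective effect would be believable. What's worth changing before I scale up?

Book the scanner and drop the film. Its narrow linear range could explain much of that spread, and ending the stripping saves days.

- Move to 12-well plates and one time point, the earliest with clear cleavage. Fix passage range and differentiation length.
- Collect floating cells too, and lyse in about 80 µl hot SDS buffer with 5 mM EDTA, since calpain can keep cutting in RIPA.
- Use 26-well gels, low-fluorescence PVDF and a one-hour cold wet transfer, checking once that both bands transfer well.
- Read the target at 800 nm and spectrin, from another host species, at 680 nm. Your within-lane ratio makes actin unnecessary.
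- Titrate the primary, incubate in 2 to 3 ml in a sealed bag, and store it cold with 0.02% azide for reuse.

First, run a twofold lysate dilution series and choose a load where percent cleaved stays constant. Then compare six identically treated wells. If they agree but runs still differ, the cultures are responsible.

Put untreated, duplicate thapsigargin plus vehicle, and calpain inhibitor controls (try 20 µM MDL-28170) on every gel, and express protection relative to that gel's vehicle. Try the inhibitor before scaling up. If it blocks spectrin cleavage but your lower band persists, consider another protease, or check the gene for an internal promoter and test that transcript by RT-PCR. Stress can induce a short C-terminal isoform while the full-length protein falls separately, and your ratio would then not measure cleavage.

Screen in three independent differentiations, then confirm hits with a fresh dose response and a viability assay, using the screen's variance to choose replicate numbers.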